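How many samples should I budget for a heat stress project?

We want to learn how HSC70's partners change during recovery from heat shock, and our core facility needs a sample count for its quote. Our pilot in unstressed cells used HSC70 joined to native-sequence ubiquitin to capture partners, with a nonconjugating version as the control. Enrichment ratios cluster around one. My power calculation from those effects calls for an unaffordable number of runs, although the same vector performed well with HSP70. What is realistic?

Your fusion uses native-sequence ubiquitin, which means that lysine 48 is intact. On HSC70, that can reduce a list of hundreds of partners or more to almost nothing, even though HSP70 tolerates it. Your power calculation therefore probably describes a failed construct, and buying more runs is unlikely to rescue it.

Budget first for replacing that lysine with arginine. Put K48R in the active bait, in its control lacking the two terminal glycines, and in any HSP70 construct you intend to compare. Verify by blot that only the active version produces a ladder. Then repeat the pilot with roughly twelve active and twelve control isolations under denaturing conditions, because halving the replication can cost most of the hits. Look for HOP, HIP and HSP90, and size the heat shock project from the new effects and variances.

The working explanation is that lysine 48 chains route the captured material to the proteasome, but this is unproven and rests on a single cell line. You could compare both variants' ladders with and without brief proteasome inhibition, though that diagnostic is itself untested.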